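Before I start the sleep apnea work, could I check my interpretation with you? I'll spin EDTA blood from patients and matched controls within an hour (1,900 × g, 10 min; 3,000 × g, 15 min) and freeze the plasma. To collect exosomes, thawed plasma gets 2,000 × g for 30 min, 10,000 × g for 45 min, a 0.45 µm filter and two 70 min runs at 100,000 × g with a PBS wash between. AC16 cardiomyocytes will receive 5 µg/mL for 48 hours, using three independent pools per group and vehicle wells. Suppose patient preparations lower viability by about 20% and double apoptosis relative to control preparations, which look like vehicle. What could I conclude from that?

The step your vehicle wells and control preparations cannot check is what else enters the final pellet. To mislead you, a contaminant would have to survive purification, differ between groups and harm cells at only 5 µg/mL total material.

Cell debris, including endoplasmic reticulum fragments, is an unlikely explanation. Prompt double spinning removes cells and nearly all platelets before freezing can rupture them, and the 10,000 × g spin and filter remove larger remnants. Tiny fragments could pass, but identical handling gives little reason for a toxic excess in patients. A calnexin blot alongside CD9, CD81 and TSG101 would be a reasonable check.

Lipoproteins and protein complexes are more likely passengers, and sleep apnea can alter plasma lipids. Your wash reduces them considerably, and matching, particularly for BMI and metabolic disease, narrows the difference. The remainder would need to be unusually potent, so this limits how precisely you can name the active component without undermining the comparison.

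You could conclude that the small extracellular vesicle-enriched fraction from patient plasma reduces viability and increases apoptosis in AC16 cells relative to the same dose from matched controls. The inactive control preparations argue against toxicity from the isolation itself. I would go ahead, using that wording because these spins do not establish an exosomal origin. Assigning the activity specifically to vesicles would take a follow-up showing that it tracks with them on a density gradient or disappears on immunodepletion, and cardiac injury in patients would remain a hypothesis.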